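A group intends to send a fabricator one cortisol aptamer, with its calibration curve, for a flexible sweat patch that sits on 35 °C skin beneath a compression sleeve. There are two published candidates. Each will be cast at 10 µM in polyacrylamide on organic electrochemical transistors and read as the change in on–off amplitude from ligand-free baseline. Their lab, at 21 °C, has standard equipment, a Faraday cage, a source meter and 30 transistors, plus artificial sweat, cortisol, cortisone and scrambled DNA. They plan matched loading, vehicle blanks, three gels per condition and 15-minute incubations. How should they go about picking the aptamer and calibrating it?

The fabricator will receive one sequence and one curve, and both must hold on skin at 35 °C. The bench is 14 degrees cooler. Aptamer signalling depends on a balance between folded, unfolded and bound states, and a shift of that size can alter both affinity and the baseline conformation. Two sequences need not shift equally, so the winner at 21 °C could lose on skin. Gel diffusion and transistor response also vary with temperature, and subtracting a baseline cannot correct a changed slope.

Much of the remaining design is sound. Matched loading makes the comparison fair, vehicle blanks reveal drift and solvent effects, scrambled DNA exposes nonspecific responses, and cortisone tests a close structural competitor. Artificial sweat supplies the relevant ionic background. Fifteen minutes need not reach equilibrium, provided the curve is specified for that read time. All these controls could nevertheless pass at the wrong temperature.

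The sleeve adds a second risk. Polyacrylamide is soft, and compression can change its thickness and contact with the channel, and hence the measured amplitude. This is more likely to affect the shared device than to reorder the aptamers, so it needs testing only on the winner.

Thirty transistors are enough if concentrations are stepped upwards on each gel. Three gels each for two aptamers and scrambled DNA, across cortisol, cortisone and vehicle series, use 27. Warming needs only a heated block or warm-water jacket in the Faraday cage, with covered gels and prewarmed solutions.

The group should run the whole comparison in artificial sweat with the gels at 35 °C, including the baselines, and choose the aptamer that best resolves sweat-range cortisol relative to gel-to-gel scatter while discriminating against cortisone. They should then repeat its curve on the three remaining transistors at 35 °C under a weight reproducing sleeve pressure, taking the baseline under load. If the curves agree within replicate scatter, they can send the unloaded calibration. Otherwise they should send the loaded one, with pressure specified alongside temperature and read time.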